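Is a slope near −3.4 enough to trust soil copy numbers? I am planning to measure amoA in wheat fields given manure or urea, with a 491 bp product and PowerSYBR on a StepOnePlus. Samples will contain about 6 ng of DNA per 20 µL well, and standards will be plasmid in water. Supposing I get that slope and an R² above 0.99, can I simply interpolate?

No, because that slope does not show that standards and samples amplify alike. In this assay, plasmid wells amplify less efficiently than soil wells because they contain so little total DNA, and interpolating inflates the soil counts. Adding non-target DNA lifts the standards while barely affecting the extracts, which largely closes the gap and reduces the overestimate. Make sure your primers do not match pUC19, then put it in the entire master mix at 0.05 ng/µL final. For your plate, that means 1 ng per well, including standards and blanks.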